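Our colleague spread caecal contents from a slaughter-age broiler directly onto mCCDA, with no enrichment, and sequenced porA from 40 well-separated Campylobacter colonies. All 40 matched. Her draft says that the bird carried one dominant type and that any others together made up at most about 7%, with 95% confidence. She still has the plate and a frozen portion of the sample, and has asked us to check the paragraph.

Neither claim follows, because the 7% limit covers only pickable colonies. Picks often miss an equally abundant type growing on the same plate, and all can belong to a type contributing only about a fifth of the sample's reads. Further picking would repeat the bias. She should harvest the whole plate, including confluent growth, and deeply sequence porA amplicons from both that sweep and the frozen portion. Direct reads estimate abundance, while the sweep shows what grew. Meanwhile, she should write: "One type was detected among 40 colonies; other types, even abundant ones, cannot be excluded."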